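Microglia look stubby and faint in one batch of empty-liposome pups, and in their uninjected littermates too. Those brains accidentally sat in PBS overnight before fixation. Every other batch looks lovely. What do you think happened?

The overnight wait in PBS almost certainly did it. Microglia retract their processes in unfixed, oxygen-starved tissue, and protein breakdown weakens the staining. The matching uninjected littermates clear the liposomes.

- To confirm, stain spare sections alongside a good batch. If they recover, the staining run was at fault. If they stay stubby, especially with ragged DAPI nuclei, it's the tissue.
- Exclude the whole batch from morphology and intensity analyses. Antigen retrieval may brighten cells but won't restore processes, and even counts are doubtful because faint cells can mimic depletion.
- Next time, put brains straight into cold 4% PFA, ideally after perfusion, and fix overnight at 4°C. Filling and labeling the fixative tubes beforehand makes the mix-up harder to repeat.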